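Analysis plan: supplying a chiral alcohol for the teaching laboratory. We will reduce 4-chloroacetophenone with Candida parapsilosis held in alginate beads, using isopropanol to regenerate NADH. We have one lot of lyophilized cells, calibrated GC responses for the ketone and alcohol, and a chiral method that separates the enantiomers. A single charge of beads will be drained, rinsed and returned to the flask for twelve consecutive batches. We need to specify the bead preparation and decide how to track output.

Gel the beads with calcium chloride as usual. The choice would need another look if this were a single run on a sluggish ketone, because fresh zinc-gelled beads of this yeast can take such substrates substantially further. Our beads must last twelve batches, however. Zinc's lead lasts only about three cycles, and calcium preserves more activity over extended reuse.

We will dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, and stir for an hour with 4 g cells in 20 mL water. The slurry will be dripped into chilled 2% w/v calcium chloride to form 1.5–2 mm beads, which will be cured for 12 hours and washed three times with 50 mM Tris at pH 7.5.

Each batch will be shaken at 30 °C with 0.3 g beads per mL of 25 mM Tris at pH 7.0, 10 mM ketone and 4% v/v isopropanol. We will report conversion at fixed times and enantiomeric excess for every cycle. Calcium beads also fade, so we will budget for considerably less output from later batches.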